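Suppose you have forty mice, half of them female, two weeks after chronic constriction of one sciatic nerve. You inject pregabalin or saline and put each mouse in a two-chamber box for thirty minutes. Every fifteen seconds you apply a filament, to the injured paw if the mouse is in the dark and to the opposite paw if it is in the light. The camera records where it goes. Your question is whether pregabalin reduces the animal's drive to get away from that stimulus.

Show that your saline males and your saline females each learned to avoid the dark before you look at pregabalin. Cut the session into six equal bins, plot each mouse's percent time in light, and take last minus first. Within each sex, you want controls that like the dark overall but climb toward the light. Look at the average climb, its confidence interval and how many animals share it.

Why bother? Because the same filament can teach males and fail to teach females, and whole-session totals can conceal that completely. Pregabalin cannot reduce avoidance that isn't there. Average those females in and you lose about half your effect. We have only slender evidence about this failure, and no established cause, so check it in your own colony.

If both sexes pass and behave similarly, pool them. If one fails, show its data and call its drug result inconclusive. You have not shown that it feels less pain. Wherever controls pass, compare pregabalin and saline shifts directly, with an interval, and consult crossings and withdrawal thresholds before interpreting the difference.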